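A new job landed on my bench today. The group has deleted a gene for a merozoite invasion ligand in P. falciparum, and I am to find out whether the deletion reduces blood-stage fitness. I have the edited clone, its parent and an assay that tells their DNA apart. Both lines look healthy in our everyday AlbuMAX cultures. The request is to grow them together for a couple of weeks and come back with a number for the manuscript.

What would that number describe? If I use only our everyday medium, it describes fitness in AlbuMAX. A ligand knockout that barely lags there can pay a severalfold larger cost in human serum, and extra AlbuMAX replicates would never reveal it. So the essential decision is to run both media side by side.

I'll divide one batch of RPMI 1640 containing HEPES, glutamine and hypoxanthine. One portion gets 0.5% AlbuMAX II, and another gets 10% non-immune, blood-group-compatible serum. If supplies allow, a 50:50 blend makes a third arm. Supplement lots stay fixed, and all arms share the same red cells and handling.

Before the lines meet, each needs two cycles alone in each medium. Otherwise I could mistake the shock of switching for a lasting cost.

Then I'll combine synchronized rings 1:1 in replicate 5 mL wells at 5% hematocrit and 1% parasitemia, feeding daily and diluting regularly to 1%. I'll collect DNA at mixing and every cycle for seven or eight cycles, since a badly handicapped line can be almost gone by the fifth.

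After calibrating the assay on known DNA mixtures, I'll measure the knockout fraction p and drop readings outside the quantifiable range. For each well, I'll regress ln[p/(1−p)] on the number of 48-hour cycles. The cost s is minus the slope. The manuscript gets one s per medium, plus a test of the cycle-by-medium interaction.

How will I know whether to believe a difference? An intermediate cost in the blend would support it. I should also repeat with another serum pool and red cell donor, and put an independent clone or complemented line through both media. The evidence for this effect is narrow and its mechanism unknown, so our ligand may behave differently. Close agreement would let me continue in AlbuMAX, although it would say nothing certain about other media or patients.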